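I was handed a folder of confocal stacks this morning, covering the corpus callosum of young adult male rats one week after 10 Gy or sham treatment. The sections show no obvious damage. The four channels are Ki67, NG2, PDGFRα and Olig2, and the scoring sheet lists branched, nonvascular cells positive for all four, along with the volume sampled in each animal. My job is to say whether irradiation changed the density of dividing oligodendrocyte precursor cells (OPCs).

Could microglia be in these counts? That would be a concern if identity rested on NG2 and shape, since dividing microglia can be branched and NG2+ in undamaged tissue, and they rise roughly eightfold under these conditions. I would then need to exclude Iba1+ cells.

Here, though, every scored cell also carries PDGFRα and Olig2, a combination that already excludes microglia. No further stain or correction is needed. I will divide each animal's count by its sampled volume, compare the groups, and report dividing OPCs per cubic millimeter.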